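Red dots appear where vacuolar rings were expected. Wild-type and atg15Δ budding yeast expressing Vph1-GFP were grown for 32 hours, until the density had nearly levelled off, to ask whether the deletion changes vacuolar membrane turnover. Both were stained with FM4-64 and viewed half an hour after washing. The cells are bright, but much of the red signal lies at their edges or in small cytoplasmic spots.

Most people first add more dye, but brightness is not what these cells lack. The likely problem is that the dye is still travelling, because delivery to the vacuole slows greatly in early stationary phase. Replace the 30-minute log-phase chase with about 3 hours for wild type.

Pulse with 2 µM FM4-64 for 5 minutes, wash, and chase at 30 °C. Use the culture's own cell-free spent medium throughout, since fresh medium can inhibit internalization of vacuolar membrane proteins.

Set the mutant's time separately. Both atg15Δ and pep4Δ cells lag behind wild type and often remain incompletely labelled at 3 hours. Examine samples at 3, 4 and 5 hours, scoring clear rims and surface or punctate signal, and take the earliest time at which rims reliably match vacuoles in transmitted light. Stagger staining to image at one culture age, and include wild type at the longer chase.

These timings rest on limited qualitative evidence, and extra hours may not clear the spots. If they persist, locate vacuoles by transmitted light and report the incompletely labelled fraction.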